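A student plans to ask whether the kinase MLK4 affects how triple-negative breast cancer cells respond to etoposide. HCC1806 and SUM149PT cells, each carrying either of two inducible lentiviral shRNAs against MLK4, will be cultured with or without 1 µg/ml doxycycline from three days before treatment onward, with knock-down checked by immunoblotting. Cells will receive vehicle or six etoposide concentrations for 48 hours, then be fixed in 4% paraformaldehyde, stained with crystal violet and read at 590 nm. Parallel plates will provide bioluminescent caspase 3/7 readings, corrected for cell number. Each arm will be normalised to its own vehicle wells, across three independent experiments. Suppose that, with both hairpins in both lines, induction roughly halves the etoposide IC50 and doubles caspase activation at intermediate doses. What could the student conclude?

She could reasonably conclude that depleting MLK4 makes both lines about twice as sensitive to etoposide, at least partly through increased apoptosis.

Agreement between two hairpins makes an off-target sequence effect unlikely, and two lines show that the response is not peculiar to one background. Crystal violet shows that fewer cells remain, while greater caspase activity per cell points to death as well as any growth arrest.

Doxycycline is present in every knock-down arm, so could it be the sensitiser? At 1 µg/ml it can modestly affect mitochondrial translation and growth, but marked toxicity generally needs roughly tenfold more. Normalising each arm to its own vehicle wells removes baseline growth differences, and slower cycling would tend to protect against a topoisomerase II poison. Doxycycline alone is therefore unlikely to halve the IC50 and double caspase activation in both lines, although an induced non-targeting hairpin would be the formal check.

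The results support a role for MLK4 in helping these triple-negative cells survive etoposide-induced damage.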